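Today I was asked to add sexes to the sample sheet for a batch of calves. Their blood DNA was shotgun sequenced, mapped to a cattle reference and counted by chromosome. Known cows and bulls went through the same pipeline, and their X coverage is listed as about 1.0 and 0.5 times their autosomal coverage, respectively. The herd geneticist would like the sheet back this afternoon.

Standard human cutoffs can miss females when X-to-autosome ratios run low, as in sheep on Oar_v4.0, where ewes sit near 0.74 and cutoffs must come from the observed clusters. But our cows and bulls match theory, so that shift is absent and I'll use the usual rules. I'll divide X reads per base by each autosome's, average the 29 ratios to get Rx, and take their standard deviation over √29 as SE. Calves are XX if Rx − 1.96 × SE > 0.80, XY if Rx + 1.96 × SE < 0.60, and otherwise undetermined.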